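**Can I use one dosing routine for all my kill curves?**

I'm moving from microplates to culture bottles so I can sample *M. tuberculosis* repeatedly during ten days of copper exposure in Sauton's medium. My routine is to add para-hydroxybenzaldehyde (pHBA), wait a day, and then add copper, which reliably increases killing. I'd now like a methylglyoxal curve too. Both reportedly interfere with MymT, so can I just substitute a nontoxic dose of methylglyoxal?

That substitution will probably put your methylglyoxal survival curve above the copper-only curve. Methylglyoxal protects as a pretreatment and sensitizes when it goes in with the metal. pHBA behaves the other way around, sensitizing after your one-day wait and seemingly protecting without it. Both do appear to impair copper binding by MymT, but a common target doesn't imply common timing. Extra sampling times won't fix the order of addition, either.

Since you're changing vessels, split one culture and give each aldehyde two arms, dosed at −24 hours or at copper addition. Dilute methylglyoxal fresh. Give each schedule untreated, aldehyde-only and copper-only bottles that spend equally long in Sauton's, and include several copper doses.

At each sampling time, work out log10(combination / aldehyde only) − log10(copper only / untreated). Negative means extra killing, and positive means protection. Plate from undiluted to about 10⁻⁶ so either outcome is countable.

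How much methylglyoxal protects, and how long a lead that takes, are unknown. Repeat the curves independently and label each with its dosing schedule.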